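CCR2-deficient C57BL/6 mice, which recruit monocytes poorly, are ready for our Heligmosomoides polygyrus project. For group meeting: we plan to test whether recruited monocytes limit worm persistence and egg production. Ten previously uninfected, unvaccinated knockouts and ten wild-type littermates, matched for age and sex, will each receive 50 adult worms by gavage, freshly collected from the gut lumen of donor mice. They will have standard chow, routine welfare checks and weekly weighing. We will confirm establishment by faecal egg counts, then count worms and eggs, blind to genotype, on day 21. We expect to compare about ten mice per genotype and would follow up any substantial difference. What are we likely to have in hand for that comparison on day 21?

The day 21 comparison requires that the worms establish, that the mice remain well, and that both genotypes can be counted equally reliably.

Adult H. polygyrus can establish after gavage and resume laying within days. Some of the 50 will probably be lost, adding scatter, but the early egg counts will reveal failed transfers. Previously uninfected C57BL/6 mice expel this parasite slowly, so wild types should still carry worms at three weeks.

Selective loss of knockouts is the next risk. Infective larvae penetrate the intestinal wall and later emerge, creating wounds through which bacteria can enter. Poor monocyte recruitment could make that phase dangerous and leave a small, biased set of survivors. Here, however, the inoculum consists of luminal adults, which do not repeat the tissue phase. Their eggs must develop outside the host, so the burden cannot multiply internally. Fifty adults feeding among the villi are a modest challenge, for which the planned welfare checks are proportionate.

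Bypassing the tissue phase also means that the result will not address larval killing in granulomas. The stated question concerns persistence and egg production, however, and adult transfer tests these without genotype differences in larval development. Recovering worms from the lumen and counting eggs should work equally well in both groups, while matched littermates and blinding cover background and observer effects.

The likely yield on day 21 is therefore close to ten mice per genotype, with countable worms and eggs. Whether the genotypes differ remains open, but those numbers suit a search for a substantial effect, and the experiment should go ahead as planned.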